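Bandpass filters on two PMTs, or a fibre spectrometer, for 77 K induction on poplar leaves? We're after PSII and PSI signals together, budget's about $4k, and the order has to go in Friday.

I'd order the fibre spectrometer. Induction at 77 K can be slowed to several seconds with weak light, and leaves are bright enough for 50 to 100 ms frames. You get PSII at 685 and 695 nm and the PSI band from the same disc, plus the whole spectrum for checking background and band overlap.

Ask for coverage of at least 650 to 800 nm, 2 to 5 nm resolution, a slit of around 100 µm and software that saves a continuous time series. Allow roughly $3k for an uncooled unit, leaving the rest for a bifurcated fibre, a stable blue LED and a long-pass filter near 600 nm. Get a quote today, with the lead time and return terms.

Two PMTs are better if you need millisecond kinetics or extremely weak excitation, or already own the detectors. In that case, use 10 nm bandpasses at 690 and 750 nm and red-sensitive tubes. Bought new with supplies and a digitiser, they could exceed your budget.

On the first run, freeze dark-adapted discs in darkness and start recording before the LED comes on, or you'll miss Fo. Set the exposure on a spare disc at Fm so the much stronger PSI band doesn't saturate. Then plot Fv/Fm from 730 to 780 nm and read PSI at the minimum, where PSII contamination is lowest, though not zero. Expect it near 750 nm, past the 735 nm peak, but check in poplar. Further out, PSII's share rises again because its long tail outlasts the PSI band.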